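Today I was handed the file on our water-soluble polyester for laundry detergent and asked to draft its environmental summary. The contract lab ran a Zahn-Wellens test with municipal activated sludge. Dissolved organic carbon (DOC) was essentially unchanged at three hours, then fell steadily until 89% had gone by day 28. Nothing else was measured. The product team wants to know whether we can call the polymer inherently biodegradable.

I should measure oxygen uptake and DOC in the same sealed bottles before claiming anything. The three-hour sample only checks the intact polymer; later fragments could stick to sludge and count as degraded. I'll request 28 days at 100–500 mg/L solids, with 2.5–4 mg solids per mg test carbon. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand, and 60% passes. Evidence for such overestimates is thin, so I need our own comparison. Meanwhile I'll report DOC removal, stating that sorption wasn't excluded and biodegradation may be substantially lower.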